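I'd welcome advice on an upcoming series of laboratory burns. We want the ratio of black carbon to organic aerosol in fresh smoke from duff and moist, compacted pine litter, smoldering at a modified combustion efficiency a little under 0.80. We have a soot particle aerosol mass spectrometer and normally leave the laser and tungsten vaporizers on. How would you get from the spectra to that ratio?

Build your black carbon from C₁⁺, C₂⁺, C₃⁺ and C₄⁺ alone. In smoke like yours, heavier clusters account for some 90% of the apparent signal, so including them puts the ratio above thermal-optical values. Dropping them restores agreement.

Verify this with simultaneous filters, analyzed by NIOSH-870 and corrected for adsorbed vapor. Your target is elemental carbon divided by 1.8 times organic carbon. Should the all-cluster ratio already hit it, keep that. Should both miss, quote the filter. Otherwise, stop at C₄⁺ for the series.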